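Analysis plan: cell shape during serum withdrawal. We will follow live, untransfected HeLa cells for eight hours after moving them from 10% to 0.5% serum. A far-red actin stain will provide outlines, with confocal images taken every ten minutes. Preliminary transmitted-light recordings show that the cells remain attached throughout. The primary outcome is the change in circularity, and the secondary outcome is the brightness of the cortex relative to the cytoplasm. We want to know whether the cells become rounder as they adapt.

Cells will receive 1 µM SiR-XActin for two hours at 37°C, without verapamil. They will be imaged unwashed, and the low-serum medium will contain the same dose, because this probe washes out quickly.

We will avoid conventional SiR-actin, which binds about 100 times more tightly and stabilises filaments. In HeLa cells, even 100 nM can cause blebs and aggregates within six hours, and adding verapamil can bring on blebbing within an hour. Circularity will be calculated as 4π × area / perimeter², so blebs that lengthened the outline could conceal real rounding. Aggregates could also distort the cortical brightness ratio.

Evidence for this choice comes from the probe's developers, and the circularity bias is inferred. We will therefore first run a ten-hour pilot, covering staining and imaging, at 0.5 and 1 µM. We will compare circularity and blebbing with solvent-only controls in transmitted light and inspect the fluorescence for aggregates and thickened fibres. The main experiment will use the lowest dose that outlines most cells, provided it passes these checks.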